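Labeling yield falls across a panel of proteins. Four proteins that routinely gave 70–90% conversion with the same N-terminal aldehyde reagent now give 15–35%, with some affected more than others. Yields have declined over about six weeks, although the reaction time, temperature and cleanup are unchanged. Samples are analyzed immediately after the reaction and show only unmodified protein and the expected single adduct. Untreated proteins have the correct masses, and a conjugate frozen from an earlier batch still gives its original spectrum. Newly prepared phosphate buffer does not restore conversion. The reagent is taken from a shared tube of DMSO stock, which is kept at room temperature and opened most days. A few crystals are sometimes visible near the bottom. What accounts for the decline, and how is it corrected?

The shared stock has most likely lost active aldehyde. Repeated opening admits oxygen, which oxidizes the aldehyde to the unreactive acid, and moisture, which can bring material out of DMSO solution. The crystals could be reagent or a degradation product. Either way, the effective concentration falls, and the slowest-reacting N-termini suffer most.

1. Make fresh stock from solid in newly opened anhydrous DMSO, typically at 100 mM, and check that it dissolves completely.
2. Compare old and fresh stocks on the worst-affected protein, using the same nominal concentration and final pH. Recovery to 70 to 90% confirms the diagnosis.
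3. To distinguish precipitation from degradation, include old stock that has been gently warmed until clear. Restored activity points to precipitation, while continued failure points to degradation. Replace the tube in either case.
4. If fresh stock also fails, check the solid by proton NMR for loss of the aldehyde signal, or try a new lot. Measure the pH of the complete reaction too, since reagent supplied as a salt can acidify it.

Store dated, single-use aliquots tightly capped and dark at −20 or −80 °C, and let them reach room temperature before opening. The underlabeled proteins can usually be rescued by buffer exchange and a second reaction with fresh reagent.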